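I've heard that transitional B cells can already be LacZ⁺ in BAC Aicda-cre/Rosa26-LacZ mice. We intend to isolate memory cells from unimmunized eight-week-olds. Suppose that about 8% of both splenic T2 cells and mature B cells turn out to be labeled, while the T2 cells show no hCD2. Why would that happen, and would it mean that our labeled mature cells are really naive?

Immature B cells express Aicda weakly, below what hCD2 staining detects. Recombination at Rosa26 is permanent, so even weak expression can leave a lasting mark. In young unimmunized animals of your strain, T2 and mature cells end up labeled at similar frequencies.

Where the labeled mature cells come from is less certain. Developmental labeling likely supplies some, perhaps most, but responses to commensal or self antigens could also supply many. Your supposed T2-to-mature ratio would be 1, yet that ratio is an unvalidated estimate and wouldn't show that they are all naive.

The picture differs among labs, so get your own numbers from about three unimmunized mice, with a Cre-negative littermate to set the threshold. If they resemble your example, use mature LacZ⁺hCD2⁻ non-germinal-center cells only as the starting gate. As a first attempt, collect the IgG⁺ or IgA⁺ cells within it, along with non-marginal-zone IgM⁺ cells expressing CD73, CD80 or PD-L2. Leave out cells whose only credential is LacZ, even though some will be real memory cells.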